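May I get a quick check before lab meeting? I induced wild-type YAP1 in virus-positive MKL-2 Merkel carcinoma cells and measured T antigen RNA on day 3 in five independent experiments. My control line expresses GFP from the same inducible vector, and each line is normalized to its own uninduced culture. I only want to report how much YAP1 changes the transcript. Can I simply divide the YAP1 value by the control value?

Yes, that ratio answers your question. It would be misleading if the control were a TEAD-binding mutant such as S94A, which can raise T antigen expression and make repression look larger. Your denominator is induced GFP, so you already have a neutral baseline.

For each experiment, divide the YAP1 fold change by the GFP fold change and take log2. Average the five values, test them against zero with a two-sided t-test, and convert the mean and its confidence limits back to fold changes for your slide.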